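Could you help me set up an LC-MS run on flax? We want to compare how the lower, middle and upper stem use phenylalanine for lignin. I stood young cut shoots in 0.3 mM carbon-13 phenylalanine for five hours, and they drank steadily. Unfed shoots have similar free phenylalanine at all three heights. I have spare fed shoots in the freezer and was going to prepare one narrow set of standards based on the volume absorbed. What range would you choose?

Anchor the range on a measured basal extract. In Arabidopsis, free label above the lowest 2 cm is roughly 20–30 times lower than at the base, despite uniform native pools. The lignifying base apparently captures phenylalanine from the xylem. That explanation is inferred and flax may differ, so check with your spare shoots.

1. Cut consecutive 2 cm segments, rinse them briefly, and measure labeled and unlabeled phenylalanine. Assay leaves separately.
2. Provisionally center the upper-stem standards on one-twentieth of the basal labeled concentration, extending about twentyfold each way. Cover the unlabeled pool too, then adjust using a pilot extract.
3. Calculate enrichment at each height as labeled/(labeled + unlabeled).

Absorbed volume × feed concentration gives only a ceiling. Subtracting normal lignin consumption still leaves far too much, because feeding appears to speed consumption and label can end up elsewhere.

If flax shows the same decline, weak lignin labeling near the top could simply reflect poor delivery. In that case, measure flux in a time course of pooled basal segments, and compare doses before calling it native.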